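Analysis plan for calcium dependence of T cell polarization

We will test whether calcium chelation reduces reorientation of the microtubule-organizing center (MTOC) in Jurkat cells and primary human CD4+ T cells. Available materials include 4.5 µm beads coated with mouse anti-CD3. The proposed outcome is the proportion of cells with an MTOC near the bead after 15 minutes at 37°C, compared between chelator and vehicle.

Both cell types can engulf anti-CD3 beads, so proximity alone will not be accepted as evidence of polarization toward a synapse.

Jurkat cells will instead be incubated with mouse anti-CD3 and settled on glass coated with anti-mouse IgG. Every cell in randomly chosen z-stacks will be scored, with a minimum of 70 per arm. Polarization will require a centered MTOC at the glass in both orthogonal views. Non-activating adhesive glass will provide the reference for numerical thresholds.

Primary cells will first undergo an uptake assessment in each arm. Fluorescent anti-mouse IgG, applied after fixation and before permeabilization, will mark exposed beads and leave enclosed beads unstained. Free beads will verify labeling. Using a membrane counterstain, we will categorize 50–100 contacts in three dimensions as external, deeply wrapped or enclosed.

If uptake is rare and similar between arms, polarization will mean an MTOC less than 4 µm from the center of a confirmed external bead, and exclusions will be reported. Otherwise, because exclusion could distort the sample, primary cells will also be assayed on glass.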